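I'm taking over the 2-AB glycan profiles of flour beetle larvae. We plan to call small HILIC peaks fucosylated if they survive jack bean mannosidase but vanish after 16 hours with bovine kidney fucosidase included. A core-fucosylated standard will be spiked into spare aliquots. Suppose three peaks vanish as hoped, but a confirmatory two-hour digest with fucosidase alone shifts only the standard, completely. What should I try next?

Most people would fear a dead or inhibited enzyme, but the spiked standard would rule that out.

What strikes me is that I'm treating a tissue preparation as a single substance. Minor components differ between sources, and they can do work that gets attributed to the major one. Dairy lactoferrin powder can inhibit yeasts far better than the pure, intact milk protein, probably because it includes potent fragments.

So the two-hour result might be the truthful one. A trace enzyme could do little in two hours and plenty in sixteen. If it removed a terminal GlcNAc, mannosidase could then trim the exposed arm, and I'd list hybrid or truncated complex glycans as fucosylated. More enzyme or more time would only encourage that.

The known candidate is β-N-acetylglucosaminidase, present at up to about 0.2% in kidney fucosidase and apparently able, with mannosidase, to clear minor fucose-free peaks overnight. My next digest will therefore be glucosaminidase alone, beside an undigested control. Man3, Man4 and Man5 structures with one extra GlcNAc should move from about 5.0, 5.7 and 6.7 glucose units to 4.3, 5.2 and 6.2. That wouldn't exclude fucose on the same molecule, so I'll also send the peaks for mass spectrometry, and count only those whose compositions contain it.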